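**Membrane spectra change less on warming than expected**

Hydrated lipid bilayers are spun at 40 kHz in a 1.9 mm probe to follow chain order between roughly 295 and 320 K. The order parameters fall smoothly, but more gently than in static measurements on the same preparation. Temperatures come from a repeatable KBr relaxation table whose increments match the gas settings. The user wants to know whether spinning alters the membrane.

**Possible cause:** The temperature axis may be stretched. Bromine T1 is weakly sensitive in this range and can report a span half again too wide, flattening slopes by a third. It may also differ from the bromine shift reading by around 10 K. Matching gas increments proves nothing, since the sample's offset can vary.

**Test:** This does not appear in every laboratory, so test your probe at three or more settings with the working speed and flows. Remeasure T1 alongside the drift-corrected ⁷⁹Br shift, using T = T_ref − (δ − δ_ref)/0.025 and a known slow-spinning reference temperature.

Above all, obtain an independent reading. Sealed neat methanol gives T = 409.0 − 36.54Δ − 21.85Δ² from its peak separation (180–330 K). Alternatively, a clearly identified water peak against internal DSS gives T ≈ 96.9(7.83 − δ) and can capture the sample's own radiofrequency heating. Use ppm and kelvin.

**Remedy:** Examine offsets and spans separately. Replot on the proton scale if a second span agrees within 1–2 K, leaving out any outlier and reporting the differences. If none agree, quote slopes on every scale.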